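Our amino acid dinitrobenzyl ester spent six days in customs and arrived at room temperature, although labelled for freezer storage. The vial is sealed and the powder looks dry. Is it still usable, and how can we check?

It is very probably fine. These esters generally tolerate days at room temperature as dry solids, particularly as the usual hydrochloride or trifluoroacetate salts. Freezer storage mainly protects against slow hydrolysis over months. Put it in the freezer with desiccant, and always let it warm fully before opening.

If you want confirmation, either of the first two checks is normally enough.

1. Run LC-MS or reverse-phase HPLC on a speck freshly dissolved in acetonitrile and water with 0.1% formic acid. Hydrolysis gives the free amino acid and dinitrobenzyl alcohol, which is easiest to see by UV at 254 nm. About 95% ester, or a match to the supplier's certificate, is reassuring.
2. If it is for flexizyme charging, try your usual reaction, typically 5 mM ester with 25 µM each of flexizyme and microhelix in 20% DMSO on ice. Compare the acid gel with an earlier lot or the expected yield for that substrate.
3. If results are ambiguous, take a proton NMR spectrum in dry deuterated DMSO and integrate the benzylic signals of ester and alcohol.

A few percent hydrolysis rarely matters for charging because the ester is in large excess. Tell the supplier about the delay now, and request a replacement if purity is below about 90% or charging is clearly reduced.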